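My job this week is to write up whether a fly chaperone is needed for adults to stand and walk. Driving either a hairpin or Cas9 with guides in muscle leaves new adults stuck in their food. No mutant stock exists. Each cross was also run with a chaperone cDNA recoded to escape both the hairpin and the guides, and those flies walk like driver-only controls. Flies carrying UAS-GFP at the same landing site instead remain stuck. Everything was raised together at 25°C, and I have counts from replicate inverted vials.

Immobility is the sort of phenotype that makes me pause. A toxic hairpin and an off-target cut can both produce it, so two reagents agreeing, with nothing else behind them, would send me off to make germline nulls before claiming anything.

Here, though, restoring the chaperone restores walking while the reagents are still present. If either reagent were disabling the flies by damaging something else, replacing this one protein should not fix them. The GFP flies carry the same number of UAS constructs and remain stuck, so dilution of GAL4 does not explain the recovery. That is a convincing rescue, and it covers both reagents. I can proceed with the usual analysis.

I will begin by listing, for every vial, the genotype, the number of adults that emerged and the number unable to walk. Because the vials were inverted, the immobile animals were available for counting.

Next I will divide immobile adults by total adults in each vial. I will plot those fractions for the driver-only control, the knockdown, the knockdown with GFP and the knockdown with the cDNA, keeping RNAi and CRISPR in separate panels.

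Then I will estimate the difference between the cDNA and GFP groups for each reagent, with a 95% confidence interval. Vials will be my replicates, since flies in one vial share their food and crowding. I will also compare the rescued flies with driver-only controls to show how complete the recovery is.

After that I will describe the recoding and the matched landing site in the methods, so readers can judge the rescue themselves.

Last, I will write that the chaperone is required in muscle for normal adult movement at 25°C. I will keep the claim to that tissue and condition, since those are what we tested. A null could be useful for later questions, but this conclusion need not wait for one.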